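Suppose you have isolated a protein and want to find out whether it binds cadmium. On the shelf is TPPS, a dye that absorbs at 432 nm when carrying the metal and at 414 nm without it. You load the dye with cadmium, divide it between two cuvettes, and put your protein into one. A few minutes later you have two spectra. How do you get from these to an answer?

Each spectrum adds up every form of dye in the cuvette. Your protein may pull cadmium away, but it may also grab the emptied dye, probably by its sulfonate groups. That pushes the absorbance back toward longer wavelengths. A perfectly good cadmium binder can thus leave you with no 414 nm peak at all.

So put 0.1% SDS in the mixture to keep dye and protein apart. Form the complex first, from 2 µM TPPS and 6 µM cadmium sulfate in 50 mM HEPES–NaOH at pH 8.0. Detergent goes in next, followed by around 0.05 mg/mL protein. Now ask whether 414 rises and 432 falls against your blank.

How do you know the detergent is doing its job? Leave out cadmium, and see where the dye peaks with and without protein, in both plain buffer and SDS. Then, in the full mixture, force release with EDTA while the protein is there. You should see 414 appear.

Experience with this recipe is narrow, and fragile, weak or slow binders can escape it. Back up conclusions that matter with detergent-free calorimetry.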